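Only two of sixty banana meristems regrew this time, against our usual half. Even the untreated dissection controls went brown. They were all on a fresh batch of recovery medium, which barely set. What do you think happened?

The fresh recovery medium is almost certainly at fault. Your dissection controls never met the cryoprotectant or liquid nitrogen, and the poor set independently suggests a preparation error. These are the possibilities, likeliest first:

- The pH was too low. Acid breaks down agar during autoclaving and also injures tissue, which would explain both observations. Recalibrate the meter with fresh buffers and adjust to 5.8, taking account of any ascorbic acid, which lowers the pH.
- An ingredient was missed or mismeasured. Gellan gums such as Gelrite need calcium and magnesium to set, so missing macronutrients could cause both softness and poor growth. Too little gelling agent also lets meristems sink and suffocate. Check the batch sheet and replace doubtful stocks.
- The medium was overheated. Prolonged autoclaving or remelting weakens the gel and produces harmful sugar breakdown products, often with an amber tint. Use 121°C for 15 to 20 minutes and pour promptly.

The quickest check is to mash some unused medium in a little distilled water and measure its pH, alongside an old batch if you have one. Use indicator strips too, in case the meter caused the problem. A small drop after autoclaving is normal, but a reading below about 5 is suspicious.

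Move the two survivors and anything with a pale, firm centre to properly made medium today. Banana meristems often blacken outside and still regrow, so keep them dark for a week and allow six weeks before discarding them.

Before freezing more, test ten freshly dissected meristems on the remade medium and ten on the suspect batch for two weeks. If only the suspect batch fails, resume your usual protocol. If both fail, check the shared stocks and water, then donor health, incubator temperature and whether instruments are cooling before use. In future, hold back a few plates from each proven batch so that a freezing run never depends entirely on untested medium.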